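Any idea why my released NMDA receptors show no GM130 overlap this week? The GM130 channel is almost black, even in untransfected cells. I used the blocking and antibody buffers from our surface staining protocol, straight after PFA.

Most likely the cells weren't permeabilized. Surface staining buffers leave out detergent, and GM130 sits on the cytoplasmic face of the Golgi, so the antibody can't reach it after PFA alone. The blank untransfected cells point to staining, so your receptors may be trafficking normally.

After fixation, treat with 0.1 to 0.2% Triton X-100 in PBS for 5 to 10 minutes at room temperature, then block and stain as usual. Alternatively, use 0.1% saponin, keeping it in the block and both antibody solutions because its effect is reversible. If you also want surface receptor labeling, finish that before adding detergent.

You can probably rescue this week's coverslips by permeabilizing and repeating the GM130 primary and secondary. If they are mounted, try soaking them off in PBS. Test one first: a bright perinuclear ribbon in nearly every cell confirms the diagnosis.

If it stays dark, check that the secondary matches the primary's host species and that the laser and filter settings are right. Then try a fresh antibody aliquot or another Golgi marker, such as giantin. Only judge receptor overlap once the marker is back. Even then, GluN1/GluN2A in HEK293 cells can reach the surface without visibly accumulating in the Golgi. This may not hold in every setup, so if overlap stays low, check surface staining at 0 and 60 minutes after release.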